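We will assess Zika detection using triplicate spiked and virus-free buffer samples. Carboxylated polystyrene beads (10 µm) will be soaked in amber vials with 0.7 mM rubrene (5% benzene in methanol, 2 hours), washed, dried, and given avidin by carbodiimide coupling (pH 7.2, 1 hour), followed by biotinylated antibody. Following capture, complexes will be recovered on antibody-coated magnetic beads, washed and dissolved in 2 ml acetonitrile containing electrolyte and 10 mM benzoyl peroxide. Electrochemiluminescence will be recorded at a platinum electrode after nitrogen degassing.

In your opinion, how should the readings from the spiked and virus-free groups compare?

The light output depends on how much rubrene reaches the electrochemical cell. Virus links dye-loaded beads to magnetic beads, so rubrene should survive the magnetic washes mainly when Zika is present. Reduction of rubrene and benzoyl peroxide then generates emission, with nitrogen degassing limiting interference from oxygen.

One concern is that loading and protein coupling could alter the dye. Rubrene is physically trapped in the polymer, however, and has no amine or carboxyl groups for carbodiimide chemistry to modify. An hour at pH 7.2 is mild, the dye is essentially insoluble in water, and amber vials limit photooxidation during loading. It is also measured after release into solvent, so effects of the polymer environment largely disappear. Losses would have to be severe to erase the contrast, and partial losses would affect both groups proportionally.

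A second concern is that 10 µm beads could settle or stick to magnetic beads without virus. Each carries considerable dye, so some background is likely. To hide a reasonable spike, though, carryover would have to rival specific capture, which is unlikely after resuspension and magnetic washing. It mainly sets the detection limit.

The spiked samples should give clearly stronger electrochemiluminescence than the virus-free samples, which should show a low but nonzero background. The signal should rise with virus concentration until capture approaches saturation, with the exact ratio depending on the spike level.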